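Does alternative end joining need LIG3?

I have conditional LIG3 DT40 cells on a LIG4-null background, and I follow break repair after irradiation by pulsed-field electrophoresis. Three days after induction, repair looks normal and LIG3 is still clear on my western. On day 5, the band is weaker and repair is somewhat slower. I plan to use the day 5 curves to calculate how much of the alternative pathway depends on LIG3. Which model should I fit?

Hold off on fitting day 5. Apoptosis begins around day 4 and can mimic a small repair defect. Your day 3 curves are probably the informative ones, because LIG3 activity is nearly gone by then even though the band remains.

To establish that, repeat the induction, scoring apoptosis and making whole-cell extracts each day. Give 0.5 to 2 µg of extract 50 ng of sticky-ended linear plasmid, with ATP and magnesium, for an hour at 25°C. Remove protein, run a gel, and divide joined DNA by joined plus unjoined DNA. Read that against dilutions of uninduced extract. LIG3 does most of this joining, so you can skip immunoprecipitation. Experience differs between labs, so verify the loss: 5 µg of depleted extract should stay inactive, and about 5 ng of purified LIG3 should revive it.

Then fit curves collected after activity bottoms out and before death rises, typically days 3 and 3.5. Normal repair there is plausible, since LIG1 supports alternative joining in living cells. Traces of LIG3 might also suffice, so confirm in null cells rescued by another mitochondrially targeted ligase.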